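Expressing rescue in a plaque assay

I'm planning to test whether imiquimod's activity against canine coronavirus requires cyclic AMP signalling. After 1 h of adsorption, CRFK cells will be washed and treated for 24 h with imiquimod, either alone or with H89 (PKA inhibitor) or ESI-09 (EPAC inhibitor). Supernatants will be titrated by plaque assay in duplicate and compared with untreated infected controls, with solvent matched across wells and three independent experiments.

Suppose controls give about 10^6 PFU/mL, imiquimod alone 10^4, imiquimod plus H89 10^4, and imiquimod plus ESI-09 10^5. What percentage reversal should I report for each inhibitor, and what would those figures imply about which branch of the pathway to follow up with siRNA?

Let's put the sizes side by side. Imiquimod removes two logs, and ESI-09 restores one, which is 50% on a log scale. In infectious units, we recover (10^5 − 10^4)/(10^6 − 10^4), or about 9%. H89 gives zero either way.

Both calculations assume that the inhibitors leave virus yield unchanged on their own, and we haven't measured that. H89 inhibits several kinases, ESI-09 has nonspecific effects at higher concentrations, and either could alter replication or cell health over 24 h. If H89 alone cost one log, an unchanged 10^4 would conceal a rescue as large as ESI-09's apparent one. Shifts of that size are plausible. Controls may also have plateaued by 24 h, hiding a general boost from ESI-09, so an earlier harvest would help.

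We can report 0% for H89 and 50% of the log reduction for ESI-09, describing the latter as a tenfold rise to 10% of control yield. These are apparent reversals that make EPAC the first candidate, but they neither establish its role nor exclude PKA. Before committing to siRNA, we should add infected inhibitor-only wells with viability measurements, then check whether imiquimod's two-log drop shrinks relative to each inhibitor's own baseline.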